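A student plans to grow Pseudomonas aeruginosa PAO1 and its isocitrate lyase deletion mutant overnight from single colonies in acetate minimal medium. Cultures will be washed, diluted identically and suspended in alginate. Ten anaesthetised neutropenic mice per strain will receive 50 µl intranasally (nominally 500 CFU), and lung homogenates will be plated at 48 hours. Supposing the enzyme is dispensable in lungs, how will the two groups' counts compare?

I'll follow the cells from the colony onwards. Each colony goes into medium where acetate is the only carbon source. To build biomass from acetate, Pseudomonas needs the glyoxylate shunt, because the ordinary TCA cycle loses two carbons as CO2 for every two that enter. Isocitrate lyase is the first enzyme of that shunt, so PAO1 will grow overnight while the mutant stays at roughly the number of cells transferred.

Could that leave the mice with meaningfully different starting loads? A twofold difference might disappear among the animals, but I'd roughly estimate a shortfall of tens to a thousandfold, depending on colony size and culture volume. Washing may widen it, since a nearly invisible pellet is easily lost. Identical dilution then carries the gap into the alginate, so a dose containing 500 CFU of PAO1 might contain only a handful of mutant cells, or none.

Some inoculum will stay in the nose or be swallowed, and some bacteria will be lost during homogenisation, but I expect those losses to affect both strains similarly. Growth in neutropenic lungs could narrow the gap if PAO1 plateaus, although I wouldn't count on that, and it cannot rescue a dose that delivered no cells.

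I therefore expect much lower mutant counts, possibly with some sterile lungs, even though the enzyme is dispensable there. The failed preculture would masquerade as attenuation. The student should grow both strains on a carbon source that supports both, such as succinate, match their densities and plate the actual inocula to confirm equal viable doses.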